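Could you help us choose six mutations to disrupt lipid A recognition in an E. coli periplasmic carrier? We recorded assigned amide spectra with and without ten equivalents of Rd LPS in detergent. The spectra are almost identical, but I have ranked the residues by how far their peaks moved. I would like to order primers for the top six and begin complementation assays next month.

Peaks respond to the LPS that a protein can reach, which may be far less than you added. In fast exchange, Δδ = Δδmax × [L]/(Kd + [L]), where [L] is free, accessible ligand. Rough forms such as Rd disperse poorly, and detergent may not rescue them, so your ranking could be noise.

Hold the primer order and remeasure with purified smooth LPS. It carries lipid A too, and its hydrophilic O-antigen improves dispersal.

Begin at 0.1 mg/mL in matched, detergent-free buffer, comparing every peak's height with the protein-only spectrum before adding more. Some proteins lose a whole domain's signals by 0.2–0.5 mg/mL, probably on slowly tumbling micelles, and that cannot guide point mutations. If heights hold, proceed to 0.8 mg/mL, or towards 2 mg/mL for weak responses. Expect small movements without a plateau.

Calculate √(ΔδH² + (0.14ΔδN)²) and shortlist residues exceeding twice the standard deviation. Support for this approach comes from one transport system, so confirm that your candidates form a patch, then mutate its exposed members.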